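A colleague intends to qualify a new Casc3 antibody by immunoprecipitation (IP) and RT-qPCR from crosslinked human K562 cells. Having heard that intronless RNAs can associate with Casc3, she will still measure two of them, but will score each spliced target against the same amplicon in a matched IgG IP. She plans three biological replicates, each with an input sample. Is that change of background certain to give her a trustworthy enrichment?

No, although it is the right thing to try first. Casc3 does crosslink to the human intronless class above control levels, and dividing by an enriched reference shrinks target enrichment by about the reference's own factor. Her calculation avoids that division. However, IgG cannot show whether the new antibody also captures another RNA-binding protein, so a large ratio could still mislead her.

She should match antibody mass, lysate volume and washes, then divide percent input with anti-Casc3 by percent input with IgG for every amplicon, reporting both values. That includes the two intronless RNAs. Experience with these is not uniform from lab to lab, and either may prove a usable negative in her hands.

She should then repeat the IP after depleting Casc3, following the spliced targets and any intronless RNA that exceeded IgG. Falling recovery would support Casc3 dependence, whereas unchanged recovery despite good depletion would raise suspicion of cross-reactivity. She should proceed with the IgG background and withhold approval of the antibody until that result is in.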